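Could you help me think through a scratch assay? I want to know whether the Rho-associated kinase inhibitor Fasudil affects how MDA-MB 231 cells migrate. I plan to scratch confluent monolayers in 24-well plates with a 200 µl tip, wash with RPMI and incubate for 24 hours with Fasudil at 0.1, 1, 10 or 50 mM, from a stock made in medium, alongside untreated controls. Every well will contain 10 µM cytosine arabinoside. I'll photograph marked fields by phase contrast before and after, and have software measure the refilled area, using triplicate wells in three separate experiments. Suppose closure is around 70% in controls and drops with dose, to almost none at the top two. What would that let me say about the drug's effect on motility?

A scratch closes only if the cells are both healthy and moving. Cytosine arabinoside removes most of the contribution from division, but dying cells leave a gap just as stationary ones do. Fasudil normally inhibits Rho-associated kinase in cells at roughly 10 to 50 µM, so your top doses are about a thousand times the working range. At 10 or 50 mM it will inhibit many other kinases, and the highest dose also adds substantial osmotic stress. After 24 hours I would expect rounded, detached or dead cells. Even 1 mM is likely to be toxic, and 0.1 mM is already poorly selective.

This dose response therefore would not establish an effect on motility, and the near absence of closure most likely reflects toxicity. Check whether mM was meant to be µM, and run 0.1, 1, 10 and 50 µM, with live/dead staining and attached-cell counts at 24 hours in the same cytosine arabinoside medium. Slower closure at doses that leave the monolayer healthy would support reduced migration.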